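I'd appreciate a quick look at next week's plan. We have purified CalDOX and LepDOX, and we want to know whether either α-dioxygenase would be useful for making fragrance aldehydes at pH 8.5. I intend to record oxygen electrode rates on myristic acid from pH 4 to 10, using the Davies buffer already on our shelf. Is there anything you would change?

A quick run in that buffer would wrongly rule out both enzymes. They stay near maximal from pH 6 to 9 in suitable single buffers, but Davies universal buffer leaves activity only at pH 7, about tenfold below that in Tris. Normalizing cannot recover the missing plateau. Plain 0.1 M phosphate is a poor substitute, since it gives much lower rates than acetate or Tris at the same pH.

Replace your stock with three separate 0.1 M buffers: sodium acetate for pH 4–6, Tris–HCl for pH 7–9 and glycine–NaOH for pH 9–10. Check the actual reaction pH, particularly in acetate at 6 and Tris at 7, where buffering is weak. Take initial rates at 25 °C with 2 mM myristic acid, 1% (v/v) Triton X-100 and a fixed amount of enzyme. Draw a separate line for each buffer, and leave any disagreement at pH 9 visible.

Check your enzyme batches in Tris–HCl at pH 7, and judge their suitability for your process from an added Tris point at pH 8.5.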